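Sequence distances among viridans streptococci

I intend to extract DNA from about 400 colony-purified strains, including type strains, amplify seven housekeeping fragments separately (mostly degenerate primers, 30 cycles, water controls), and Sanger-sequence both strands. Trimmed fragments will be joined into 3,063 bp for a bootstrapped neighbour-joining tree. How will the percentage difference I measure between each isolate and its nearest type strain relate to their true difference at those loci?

Your approach comes from multilocus typing of pure bacterial cultures, and it relies on each strain having one genome, with one readable copy of each target. Viridans streptococci are haploid, and the usual housekeeping targets are single-copy, so they fit well. Direct Sanger sequencing also reads the consensus of many molecules, so scattered polymerase errors over 30 cycles stay invisible. Degenerate primers don't alter the sequence between them, and you will trim the ends.

Purity deserves a thought, because these organisms grow in chains and come from mixed communities. Different primer pairs could favour different members of a mixture, producing an artificial hybrid that water controls would miss. But the mixture would have to survive colony purification and then give clean traces from one organism at some loci and from the other at the rest. With primers designed to amplify across the group, double peaks are much more likely. This might affect an occasional isolate, which you could restreak and resequence, but it won't distort the collection.

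These streptococci also depart from strictly clonal inheritance, since many are naturally transformable and exchange housekeeping alleles. One imported locus differing by 10% would move the concatenated distance by roughly 1.4 percentage points, enough to put a strain at a cluster's edge. That difference really is in its chromosome, though, so it affects your interpretation of ancestry while leaving the measurement correct.

You should expect the measured percentages to equal the true differences at those loci almost exactly, with no appreciable systematic bias. One miscalled base contributes only about 0.033 percentage points, against within-species differences that can reach several percent. Use uncorrected p-distances for this comparison, taking them directly from the alignment, since paths along the neighbour-joining tree only approximate them.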